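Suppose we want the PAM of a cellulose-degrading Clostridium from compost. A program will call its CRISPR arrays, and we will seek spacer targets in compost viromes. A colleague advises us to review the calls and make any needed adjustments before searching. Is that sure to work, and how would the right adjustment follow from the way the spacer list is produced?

An array alternates repeats of length R with variable spacers of length S. If a finder calls only R − k repeat bases, each reported spacer has length S + k. The added k bases are shared across spacers but need not match targets. Full-length searches can therefore lose true hits, and a block on the PAM side displaces the flank by k. Local alignment may clip it away.

This happens, with k about eight, in CRISPRCasdb's annotation of one array cluster in Leptospira interrogans serovar Lai. Its frequency in clostridia is unknown.

The arithmetic supplies the procedure. Orient distinct spacers of one repeat family alike, stack them by each end, and take k as the length of any nearly universal terminal block. See whether it completes a characterized relative's repeat on either strand. Transferring it gives (S + k) − k = S and (R − k) + k = R.

So yes, returning a misassigned block restores the boundaries. Better PAM recovery is expected but has not been demonstrated against uncorrected searches. If both ends vary, keep them. If a block is shared, transfer it, extend the remaining outermost repeat by k, and search from the new boundaries.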